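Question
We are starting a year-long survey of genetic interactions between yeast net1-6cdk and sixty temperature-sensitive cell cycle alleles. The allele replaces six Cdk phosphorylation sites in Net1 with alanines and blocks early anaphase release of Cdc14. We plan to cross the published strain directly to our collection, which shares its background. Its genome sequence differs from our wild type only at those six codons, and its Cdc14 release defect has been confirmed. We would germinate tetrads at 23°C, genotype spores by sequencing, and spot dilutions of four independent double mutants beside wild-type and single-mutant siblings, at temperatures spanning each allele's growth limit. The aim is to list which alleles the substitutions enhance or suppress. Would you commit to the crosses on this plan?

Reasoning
Each entry on your list will be a difference in spot growth between a double mutant and its temperature-sensitive sibling. For that difference to belong to the six substitutions, the spores must be correctly identified, nothing else influential can travel with the allele, and the assay must have room to show a change in either direction.

The most damaging possibility would be a passenger in the published strain, such as a tag, a marker or a linked mutation, because it would follow net1-6cdk through all sixty crosses. Your genome sequence answers that, since only the six codons differ, and the shared background removes the wider problem of segregating strain differences. The confirmed release defect also shows that the strain still has the phenotype you want to study.

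I considered ribosomal DNA copy number, because I know Net1 acts at those repeats and ordinary sequence comparisons can miss changes in their length. However, the array lies on a different chromosome from NET1, so an inherited difference would segregate independently and tend to appear as disagreement among siblings. It gives no good reason to rebuild the strain.

Selection during germination could also mislead you if only double mutants with suppressors survived. Germinating at 23°C minimizes that pressure, four independent isolates should expose sporadic suppressors, and genotyped tetrads will reveal a missing class as possible synthetic lethality. Any allele linked to NET1 will simply require more dissection.

Finally, a spot can hide an interaction when both strains grow fully or both die. Spanning each allele's growth limit deals with that, while the net1-6cdk siblings show whether the substitutions impair growth by themselves at those temperatures. The alanines might affect something besides early Cdc14 release, but your stated aim is to list the effects of the substitutions, which does not depend on that mechanism.

Yes, I would commit to the crosses as planned. I am confident that the design supports the list you intend to make, and I would add nothing.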